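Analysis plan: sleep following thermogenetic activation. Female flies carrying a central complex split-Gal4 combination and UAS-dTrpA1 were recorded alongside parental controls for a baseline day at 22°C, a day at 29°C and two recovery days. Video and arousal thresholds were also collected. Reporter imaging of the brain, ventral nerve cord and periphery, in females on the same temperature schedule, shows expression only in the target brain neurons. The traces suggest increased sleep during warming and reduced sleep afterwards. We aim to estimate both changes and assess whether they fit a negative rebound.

The ventral nerve cord was imaged under the experimental conditions and is unlabelled. This matters because, when a driver labels both brain and cord, brain neurons can induce sleep while cord neurons produce a later decrease that mimics a rebound. Such a driver calls for a repeat with tsh-Gal80, testing each phase separately. Our combination gives Gal80 no cord expression to remove, so we will proceed with the standard analysis of the existing genotypes.

For each fly, we will subtract baseline sleep from sleep on the activation day and on each recovery day. Each effect will be the mean change in experimental flies minus the mean change in controls, reported with a confidence interval against each parental line. This accounts for the response to temperature itself. Video and arousal thresholds will be used to establish whether the induced inactivity is sleep.

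If both changes hold against both controls, we will attribute them to activation of the target neurons and report the decrease as a negative rebound, consistent with discharged sleep pressure.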